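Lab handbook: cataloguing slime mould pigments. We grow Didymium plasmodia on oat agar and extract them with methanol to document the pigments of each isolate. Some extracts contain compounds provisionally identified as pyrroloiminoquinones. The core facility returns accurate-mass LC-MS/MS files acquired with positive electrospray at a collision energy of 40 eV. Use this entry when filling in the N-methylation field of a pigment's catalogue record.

A hurried record would list every pigment that sheds •CH₃ (15.0235 Da) or CH₄ (16.0313 Da) as N-methylated, and could thereby include pigments with no methyl at all. The ring system itself apparently rearranges to release these same formulas, so better mass accuracy offers no protection.

1. Determine the mass offset from known compounds, because a systematic error can lead you to the wrong formula.

2. Establish the family, because each needs its own comparison. HCN and CH₃NO losses point to unbranched makaluvamines, and CO losses from similarly small molecules point to damirones. Ions at m/z 249–251 suggest discorhabdins, while one near 211.04 suggests tsitsikammamines.

3. Require an extra 14.0157 Da over the unmethylated parent in both the precursor and its core fragments. This step matters most, because it places an additional CH₂ on the core. Compare 188.0818 with 202.0975 for makaluvamines, or approximately 145.03 with 159.05 for tsitsikammamines.

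4. Account for other groups, since they also move peaks. Each retained bromine contributes 77.9105 Da, and an O-methyl, S-methyl or side-chain remnant can supply a carbon.

5. Enter "putative N-methyl" if the formula and shifted fragments concur, or if an N-methyl reference spectrum matches. Enter "putatively unmethylated" if such evidence favours a methyl-free pigment, even one that sheds •CH₃. Otherwise enter "unassigned", because methyl loss alone settles nothing.

6. Have the facility run makaluvamines I (methyl-free) and A (N-methyl), and verify that these steps tell them apart. The criteria come from largely putative annotations on one QToF at one energy, so they need a local check. Disregard methyl-loss intensity unless several standards of each type separate cleanly within the family.

7. Record a methyl position only after NMR or a match to a standard's retention time and spectrum, because the shift cannot locate it. Expect gaps, too: discorhabdins have no established N-methyl marker, and putative 16,17-dehydro tsitsikammamines lack the markers above.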